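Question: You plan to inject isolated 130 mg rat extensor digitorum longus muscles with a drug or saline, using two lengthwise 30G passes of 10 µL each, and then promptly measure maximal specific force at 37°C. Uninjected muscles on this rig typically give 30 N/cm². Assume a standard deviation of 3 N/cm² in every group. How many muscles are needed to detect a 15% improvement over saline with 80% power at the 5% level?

Model answer: The reference value describes intact specimens, whereas every experimental specimen will have been pierced. When force travels along extended elements, one small break may silence an entire element, so the loss can greatly exceed the size of the hole. A proportional gain on that lower baseline is then a smaller absolute difference.

Here a lengthwise track probably interrupts many of the muscle's slightly slanting fibers. Starting from 30 N/cm² would overstate the expected gain, at 4.5 N/cm². The approximation n = 16 × (SD/difference)² would call for seven or eight muscles per group, and a useful drug could easily be missed.

Two such passes remove about 30% of maximal force. The needle alone does this, with no detectable contribution from 20 µL of saline. The saline group should therefore be predicted at 0.7 × 30 = 21 N/cm². A 15% gain is then 3.15 N/cm², which requires about 15 muscles per group, roughly twice as many.

Because 0.7 is only a starting estimate, pilot untreated, needle-only and saline muscles before ordering all the animals. Match their handling times, keep the passes identical, and stimulate at 100–200 Hz, where the deficit shows. Recalculate the group size from the measured ratio of saline to untreated force.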